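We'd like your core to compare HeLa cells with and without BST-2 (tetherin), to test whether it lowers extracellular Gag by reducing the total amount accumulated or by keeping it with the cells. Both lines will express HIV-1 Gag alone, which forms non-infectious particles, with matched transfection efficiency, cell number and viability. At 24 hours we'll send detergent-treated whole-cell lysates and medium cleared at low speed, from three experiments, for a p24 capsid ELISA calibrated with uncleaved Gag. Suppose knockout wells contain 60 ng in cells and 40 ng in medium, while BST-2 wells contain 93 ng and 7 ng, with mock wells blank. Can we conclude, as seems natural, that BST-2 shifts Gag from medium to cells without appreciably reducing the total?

The claim rests on a mass balance: both conditions total 100 ng, and the 33 ng missing from the medium reappears with the cells. The review therefore turns on whether a nanogram means the same thing in each fraction, and whether any substantial pool escapes collection.

Capsid ELISAs are generally designed for mature p24. Gag expressed without protease stays uncleaved and can be recognized much less efficiently, but the uncleaved calibrator addresses this, and there is no viral processing to differ between cells and medium.

Assembly is a subtler concern, because immature Gag shells resist mild detergent and may hide epitopes that are exposed in a soluble standard. However, tethered and released particles are the same completed shells. Once their envelopes are dissolved, under-reading should affect both similarly, so moving particles between fractions would still conserve the signal, whereas destroying them would reduce it. The absolute amounts might be low, but the inference would hold. For substantial loss to be concealed, the retained Gag would have to read more efficiently by just enough to cancel it. The plausible route to such a bias is unequal sample treatment, since the description does not make clear that the medium also receives detergent.

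Collection could matter too. Trypsin can strip tethered particles, and hard clarification of a lysate can discard them, but either would create a deficit in the BST-2 wells, and none appears. Low-speed clearing leaves free particles in suspension. Gag leaking from dead cells is an unlikely explanation with viability matched, while matched transfection and cell number remove the obvious ways for extra input to mask degradation. Blank mock wells exclude cellular background.

BST-2 could still send some retained particles to lysosomes, or alter synthesis and turnover in offsetting ways. The question, though, concerns the amount accumulated at 24 hours, which is what the two fractions measure.

None of these concerns overturns the design, and I recommend proceeding, with medium, lysates and standards given the same detergent treatment. If the three experiments agree closely, the figures would support the conclusion that BST-2 shifts Gag from medium to cells, lowering the released share from 40% to 7%, without appreciably reducing the total at 24 hours.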